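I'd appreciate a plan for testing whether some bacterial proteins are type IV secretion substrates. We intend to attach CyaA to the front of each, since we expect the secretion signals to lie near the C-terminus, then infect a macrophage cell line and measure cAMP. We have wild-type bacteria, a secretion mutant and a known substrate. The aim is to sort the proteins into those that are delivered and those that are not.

A quick pass with those constructs could put a real substrate in your "not delivered" group. In Brucella, one type IV effector signals efficiently only with CyaA at its C-terminus, whereas another reads worse that way. Its reach beyond those proteins is unknown, so cover both possibilities for yours.

1. Make an N-terminal and a C-terminal CyaA fusion of every candidate, using one backbone.
2. Express each in wild type and the mutant, and verify it with an anti-CyaA blot.
3. Infect in parallel with your known substrate and CyaA alone, and leave some cells uninfected. Let the negative controls define background.
4. Read each fusion on its own. Accept delivery as secretion-dependent when either gives cAMP above background that clearly drops in the mutant. One negative orientation leaves the question open, even when it is well expressed.
5. For two negatives with working controls, check the bands and calmodulin-stimulated cyclase activity in bacterial lysate. Fix and rerun scarce, clipped or inactive fusions.

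Label intact, active negative pairs "translocation not detected" at your sampling time, and label any you cannot check "inconclusive."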